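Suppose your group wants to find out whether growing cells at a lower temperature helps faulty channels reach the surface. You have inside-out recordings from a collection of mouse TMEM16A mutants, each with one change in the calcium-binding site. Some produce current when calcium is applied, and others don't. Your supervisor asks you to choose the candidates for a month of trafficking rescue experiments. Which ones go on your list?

The usual choice is whatever stays silent in high calcium, but those channels may already be at the surface, unable to sense it. Strontium shares that problem. So first use the activator these mutations affect least, however feeble it looks on wildtype. Cadmium is normally a thousand times less potent than calcium, yet it can open such mutants, with no cysteine added. After calcium, apply 10 mM without chelators. If you get a reversible current that untransfected patches lack, channels have arrived, so set that mutant aside. If you get nothing, you still don't know, so measure surface expression.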